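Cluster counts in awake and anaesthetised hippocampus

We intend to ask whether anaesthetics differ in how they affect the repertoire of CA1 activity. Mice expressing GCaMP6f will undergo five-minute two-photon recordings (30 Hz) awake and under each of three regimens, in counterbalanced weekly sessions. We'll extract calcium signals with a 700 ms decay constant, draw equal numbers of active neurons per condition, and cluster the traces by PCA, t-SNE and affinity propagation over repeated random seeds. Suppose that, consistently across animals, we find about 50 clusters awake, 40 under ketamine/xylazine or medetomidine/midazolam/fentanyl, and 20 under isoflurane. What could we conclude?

Between a spike and a cluster, the first loss is timing, because calcium signals merge events within a few hundred milliseconds. However, the indicator and decay setting are the same throughout. To halve the count through smearing alone, isoflurane would probably need to lengthen the decay severalfold, which is unlikely in a warmed mouse. Comparing isolated transients would confirm this.

Next, weak events disappear into noise and silent cells are discarded. Drawing equal numbers of active neurons removes the direct effect of sample size, though sparser or more synchronous firing could still yield fewer clusters. That would largely be part of the change you want to measure, and shuffles that preserve each cell's event rate would help separate the two.

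Finally, t-SNE distorts distances, and affinity propagation's count depends on its preference setting. The absolute numbers are therefore not a census of brain states, but with common settings, a twofold gap across seeds and animals is unlikely to be arbitrary.

You could conclude that the regimens differ: all three reduce the diversity of CA1 calcium activity patterns, and isoflurane does so most at these doses. The 50 versus 40 contrast is the more modest finding, and neither contrast addresses fine spike timing.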